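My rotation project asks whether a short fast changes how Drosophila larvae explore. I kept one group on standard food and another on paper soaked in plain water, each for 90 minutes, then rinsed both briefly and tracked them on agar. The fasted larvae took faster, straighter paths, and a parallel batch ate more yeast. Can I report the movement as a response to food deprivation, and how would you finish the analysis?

Most people would start by comparing fasted with fed larvae and reading the difference as a response to going without food. That is the right approach here.

The reading becomes doubtful when larvae are deprived on concentrated sugar, such as 20% sucrose, which draws water from them. Thirst can then raise speed while protein shortage raises yeast intake. Your larvae spent the whole fast on plain water, so they faced no such osmotic pull, and a rehydration group would only receive what they already had.

Calculate each larva's speed as path length divided by time. Calculate straightness as net displacement divided by path length, using equal time windows. Average within each plate, compare the treatments across independent plates, and give the differences with confidence intervals. If you want to show reversibility, return fasted larvae to food for 15 minutes, which should restore ordinary crawling.

Go ahead and report that food deprivation increased speed, straightness and yeast intake. Keep the phrase "food deprivation," since the fast removed every nutrient together.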